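You might see little cell fusion and decide that a peptide barely repairs a shortened receptor. Yet on the intact receptor's schedule, the repair can be underestimated severalfold, probably because the shortened version engages slowly. Give it a long preincubation with peptide, just too cool for fusion, and it does much better.

Now take grid cells, the neurons that map position. Their joint activity traces a doughnut shape. Is it clearer in recordings or in simple simulations? Analyse the busiest moments and recordings win, but choose moments at random and simulations win. In both fields, an apparently neutral procedure has a favourite.

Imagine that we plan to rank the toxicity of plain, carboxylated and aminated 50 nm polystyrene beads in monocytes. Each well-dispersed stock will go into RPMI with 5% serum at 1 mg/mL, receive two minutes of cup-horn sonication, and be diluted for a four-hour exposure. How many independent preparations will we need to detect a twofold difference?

Before counting, notice that different materials pass through one processing step. Whatever handicap it imposes will return in every replicate. Our sonicator setting is the fusion schedule or the sampling rule, and clumps could change the delivered dose in either direction. We would credit that change to surface chemistry.

The analogies cannot tell you this next fact, and its mechanism is unknown. Sonication aggregates aminated beads in this medium while suiting the other two. Vortexed, they initially stay mostly single, although their zeta potential is nearly zero. So compare vortexed and sonicated portions by light scattering, and choose the gentlest treatment giving each type one main peak and a polydispersity index of about 0.2 or less. Then estimate your replicate number from a pilot using those treatments, with aminated suspensions made just before dosing.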